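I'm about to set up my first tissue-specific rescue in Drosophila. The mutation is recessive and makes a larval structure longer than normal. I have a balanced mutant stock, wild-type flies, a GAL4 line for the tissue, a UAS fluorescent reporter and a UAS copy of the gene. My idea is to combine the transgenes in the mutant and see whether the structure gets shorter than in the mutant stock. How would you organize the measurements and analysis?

Make your main comparison against mutants that carry the driver. A GAL4 chromosome can itself worsen a mutant phenotype, sometimes by a large amount. Comparing with the plain stock would then measure that worsening minus the rescue, which can come to zero even when the transgene works. Looking up the insertion site cannot clear your line, as it would not reveal a linked variant or an effect of GAL4 or reporter expression.

1. Build two groups of homozygous mutants. Group D has one driver copy and the reporter. Group R has the identical driver chromosome and reporter, plus the UAS gene. Obtain them as siblings if you can.

2. Raise wild type, W, alongside them. Add mutants with only the UAS gene, and compare these with plain mutants to detect leaky expression.

3. Select larvae without balancers. Tubby in particular changes body shape and can reduce an elongation phenotype. Use one developmental stage, one imaging procedure and the same landmarks throughout.

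4. Take the mean length in each group. Your main result is D − R with its confidence interval, and the fraction rescued is (D − R)/(D − W).

5. Word the conclusion to fit. If R falls only partway toward W, say that the transgene shortens the structure in mutants carrying the driver, since it may have corrected only length that the driver added.

6. If you confirm with another driver, build a new D group for it, and consider every tissue where it is active before assigning a site of action.

Should you want to use driverless mutants as the baseline later, first decide the smallest rescue that matters. Then image stage-matched mutant siblings with and without the driver in the same way, keeping the reporter in both and leaving out the UAS gene. Agreement within an interval narrower than that smallest rescue makes the driverless baseline adequate. Otherwise, keep D and try another driver as well. For this first experiment, start building D and R together and judge rescue between them.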